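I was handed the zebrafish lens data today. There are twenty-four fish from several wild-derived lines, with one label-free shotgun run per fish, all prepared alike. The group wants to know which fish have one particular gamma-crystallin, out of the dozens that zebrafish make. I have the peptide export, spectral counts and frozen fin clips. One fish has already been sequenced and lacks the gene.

My first instinct is to tick every fish with two unique peptides. But with so many similar proteins, a fish without the gene might pass, and a 1% false discovery rate won't prevent that. Checking the previous injection could reveal carryover, but not misassignment. Reserving "absent" for zero peptides might leave that column empty. I need to see how much background the sequenced fish shows, and judge coverage and strength together.

First, I'll keep only peptides matching exactly one crystallin, and map the target's onto its mature sequence.

Second, I'll define the scorable region as every residue those peptides cover in at least one fish. Each fish's coverage is 100 × residues covered by exclusive peptides / scorable residues. The exported figure probably includes shared peptides, so I'll ignore it.

Third, I'll pick non-overlapping exclusive peptides spanning the region and compare each one's counts across fish. I need enough of them, and some clearly positive fish, or this won't work.

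Fourth, I'll plot coverage against mean count and put cutoffs in the gap between groups. Someone else's thresholds won't transfer. If I get a continuum, I'll just report abundance.

Fifth, I'll call nearly complete, consistently strong signal present, and patchy traces absent, even with several unique peptides. Intermediate or discordant fish stay unresolved. Strong signal over only part of the protein could mean a divergent allele, truncation or fusion.

Sixth, I'll repeat everything for an abundant gamma-crystallin that all fish should have. If it drops alongside the target, I'll suspect loading or run quality.

Last, I'll send fin clips from both groups for sequencing, since the test rests on one protein family and its error rates are unknown. My report will define absent as no convincing evidence of intact protein.

If anyone repeats this in mixed TMT batches, coverage won't help, because negatives can look nearly complete. We would compare intensities with known negatives in each batch and confirm independently.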